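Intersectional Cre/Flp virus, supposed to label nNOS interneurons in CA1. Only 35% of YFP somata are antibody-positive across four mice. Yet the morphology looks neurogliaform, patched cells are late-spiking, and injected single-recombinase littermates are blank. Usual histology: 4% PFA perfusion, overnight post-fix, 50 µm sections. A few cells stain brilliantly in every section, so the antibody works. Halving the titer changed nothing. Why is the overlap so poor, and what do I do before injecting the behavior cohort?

Your fixation is probably hiding real nNOS cells. Neurogliaform cells often contain modest amounts of nNOS, and 4% PFA can push them below detection, probably by masking epitopes. The brilliant cells are likely the high-expressing subtype, so they don't show that the stain is sensitive enough. Your morphology, physiology, blank controls and titer result all argue against viral leak.

Fix briefly in 1% PFA and skip the 4% perfusion, since shortening the post-fix alone may not help. Split fresh hemispheres from two or three injected mice, fixing one overnight in 4% and immersing blocks of the other in 1% PFA in 0.1 M phosphate buffer, pH 7.4, at 4°C. The best duration is uncertain, so try 1, 2 and 4 hours, keeping the shortest that preserves morphology and YFP. Wash promptly and embed the soft tissue in agarose for cutting.

Stain them together, with primary for 48 to 72 hours at 4°C in 0.3% Triton and nNOS in far-red. Meanwhile, try citrate retrieval (pH 6, 80°C, 30 minutes) and tyramide amplification on existing sections, using anti-GFP to recover YFP. Expose for the dim cells, letting the bright ones saturate, and score thin confocal planes blind against a no-primary control. Lightly fixed pyramidal cells also show nNOS, so they aren't negative controls. If overlap climbs substantially, you have your explanation. Somatic counts remain a lower bound, because some cells stain only in their processes.

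The other possibility is that your drivers capture neurogliaform cells with little or no nNOS, since late spiking doesn't establish expression. RNAscope for Nos1 and Gad1 with YFP immunostaining distinguishes the two, and I'd run it if overlap stays low.

If either method confirms most cells, inject the cohort at the lowest titer that gives good coverage. If both stay near 35%, describe the population as neurogliaform-enriched, or change drivers if your claim depends on nNOS itself.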